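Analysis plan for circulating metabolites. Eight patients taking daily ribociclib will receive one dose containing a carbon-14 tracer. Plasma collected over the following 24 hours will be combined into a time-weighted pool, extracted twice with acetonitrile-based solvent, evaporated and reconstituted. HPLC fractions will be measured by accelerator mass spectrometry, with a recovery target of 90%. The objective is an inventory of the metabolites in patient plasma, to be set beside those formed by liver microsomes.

Meeting the recovery target will not establish completeness, because it accounts only for label. At that recovery, ribociclib's radioprofile can lack an unstable hydroxylated metabolite that LC-MS detects in fresh plasma. Our bet is that it goes missing somewhere in the lengthy preparation.

We will therefore freeze untouched aliquots before pooling and follow up every microsomal metabolite absent from the profile.

Plasma spiked with microsomal incubate will be split between a single cold precipitation without evaporation and the complete procedure. Replicates on one LC-MS will give hydroxylated-to-parent and N-desmethyl-to-parent ratios. A decrease in the first after the complete procedure will establish loss, and a matching increase in the second will indicate conversion. Conversion is only a hunch for now, so it earns no advance correction.

Our first try at finding the metabolite will be LC-MS of just-thawed patient aliquots, prepared the short way if that preserves it. If it appears only there, we will list it as circulating but unquantified. If it appears nowhere and its stability remains unconfirmed, we will write "not detected in processed extracts."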